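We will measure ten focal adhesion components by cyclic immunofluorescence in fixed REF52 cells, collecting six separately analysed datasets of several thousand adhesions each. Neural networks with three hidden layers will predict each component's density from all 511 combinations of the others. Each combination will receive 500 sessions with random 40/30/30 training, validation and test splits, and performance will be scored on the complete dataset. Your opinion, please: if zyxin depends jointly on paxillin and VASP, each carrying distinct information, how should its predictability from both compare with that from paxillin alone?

If VASP carries information about zyxin that paxillin lacks, the best possible prediction from both must be better than that from paxillin alone. The practical question is whether these networks will reflect that difference or introduce one of their own.

Overfitting deserves a look, because scoring on the complete dataset includes the 40% used for training, and a second input gives a network slightly more room to fit noise. However, each fit has on the order of a thousand training adhesions or more for a function of only one or two variables. The validation set provides a check on overtraining, and 60% of the scored points were not used to fit the weights. Any optimism should be small and largely shared by the two models. The test subsets already allow that to be confirmed.

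Underfitting would matter if the networks could not represent the joint dependence, but three hidden layers are ample for a reasonably smooth surface in two dimensions. Running 500 sessions keeps an unlucky split or initialization from deciding the comparison, and the six datasets will show how reproducible it is.

Zyxin should therefore be more predictable from paxillin and VASP together than from paxillin alone, with higher explained variance and lower error across the datasets. The size of the gain will reflect how much VASP adds beyond the information it shares with paxillin.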